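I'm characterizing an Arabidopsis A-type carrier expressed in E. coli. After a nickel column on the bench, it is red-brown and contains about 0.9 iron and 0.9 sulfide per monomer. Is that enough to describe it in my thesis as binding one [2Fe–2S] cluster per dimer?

A protein can remain loaded after air changes its cluster's type or binding site, so those numbers are insufficient. Gloveboxes aren't automatically safer, either: they suit mouse ISCA2, yet mouse ISCA1 can precipitate inside and stay loaded outside. Reports vary, so test yours.

Divide one pellet, purify with and without air in identical buffers, and compare absorption spectra first. Different spectra favor anaerobic purification. Matching spectra let you choose by soluble, loaded yield. If only air works, check cluster type independently in whole cells. Confirm your assignment by Mössbauer spectroscopy, and keep transfer assays anaerobic.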